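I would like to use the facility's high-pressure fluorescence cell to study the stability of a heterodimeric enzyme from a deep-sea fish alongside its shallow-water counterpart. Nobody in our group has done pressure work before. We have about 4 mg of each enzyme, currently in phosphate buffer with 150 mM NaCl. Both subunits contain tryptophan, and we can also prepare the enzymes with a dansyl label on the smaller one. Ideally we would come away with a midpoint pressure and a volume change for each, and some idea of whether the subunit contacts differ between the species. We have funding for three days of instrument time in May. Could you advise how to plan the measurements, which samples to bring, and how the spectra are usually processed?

First exchange into 50 mM Tris, pH 7.5, with 150 mM NaCl, because phosphate drops about 0.4 pH units per 100 MPa. Bring both enzymes unlabelled, about 1 mg of each dansylated, buffer blanks and free fluorophore controls.

Spend day one on tryptophan at 1 µM protein (excitation 295 nm, emission 310 to 420 nm). Take 20 MPa steps towards the cell's limit at constant temperature, waiting 5 to 10 minutes each, then descend to check reversibility. Use day two for tenfold higher concentration, where a higher midpoint indicates dissociation, and day three for dansyl anisotropy (corrected for window birefringence) and repeats.

Convert blank-subtracted spectral centres of mass to fraction dissociated, allowing for brightness changes. If you use dansyl spectra for this, scan each labelled small subunit alone first, since it provides its own dye environment and release could shift emission either blue or red. The slope of ln Kd against pressure is −ΔV/RT. Differing volumes suggest differing contacts, but irreversible curves give only apparent midpoints.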